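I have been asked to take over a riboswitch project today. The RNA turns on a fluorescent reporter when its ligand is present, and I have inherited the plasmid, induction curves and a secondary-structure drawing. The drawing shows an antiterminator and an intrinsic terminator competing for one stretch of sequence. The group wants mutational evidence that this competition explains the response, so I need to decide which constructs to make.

The standard move is to flip the whole shared stretch across the terminator stem and expect darkness, but that assumes a paired hairpin is a working terminator. Even with GC content and U-tract preserved, four flips by the loop can leave a switch stuck on.

So I need changes big enough to defeat the antiterminator and small enough to spare termination. I will walk inward from each end of the overlap, adding one flip per construct. The window might be just two or three flips, though that estimate rests on one terminator.

How will I recognize mine? Every variant, wild type included, gets a twin lacking the aptamer and upstream antiterminator strand. Its leak is (twin − cell background)/(no-terminator reporter − cell background). I will trust only variants whose leak is near wild type, given my replicates and dynamic range.

Then I will compare full switches with and without ligand, looking for the smallest always-dim variants from both directions. Bright variants with leaky twins are damaged, while those with normal twins suggest upstream misfolding. Without a window, I will try aptamer-compatible changes in the upstream strand.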